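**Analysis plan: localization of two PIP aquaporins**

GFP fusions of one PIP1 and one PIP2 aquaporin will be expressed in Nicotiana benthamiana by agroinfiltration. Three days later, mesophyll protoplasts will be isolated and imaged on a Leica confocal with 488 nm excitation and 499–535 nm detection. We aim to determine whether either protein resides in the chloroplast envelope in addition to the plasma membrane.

Green outlines alone will not be scored as envelope labeling, because chloroplast autofluorescence can produce them here despite chlorophyll's red emission peak. Doubtful outlines will undergo FAST FLIM lifetime imaging with a ×40 water objective (NA 1.1), 473 nm excitation, 493–550 nm detection and 10 line accumulations. GFP at the plasma membrane will supply the reference lifetime. A dual location will require both a matching component in the outline and marker evidence that it lies on the envelope. Where that component is missing, we will report plasma membrane labeling with no detectable envelope GFP.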